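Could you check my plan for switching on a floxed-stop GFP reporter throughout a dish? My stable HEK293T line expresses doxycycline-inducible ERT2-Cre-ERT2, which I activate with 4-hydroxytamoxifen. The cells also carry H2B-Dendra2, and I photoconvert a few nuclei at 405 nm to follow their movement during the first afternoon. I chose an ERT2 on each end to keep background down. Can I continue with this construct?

Keep the construct and run an ordinary 4-hydroxytamoxifen titration. Anchoring both ends becomes a concern when light must free Cre by cleaving two PhoCl sites, since such fusions can photoconvert without recombining. Your enzyme enters the nucleus intact after binding ligand, and the violet light only marks Dendra2, so there is no cleavage step to simplify. Induce with doxycycline, add the ligand, and count GFP-positive cells several days later beside untreated, ligand-only and doxycycline-plus-vehicle dishes. Use the lowest doses that switch enough cells with acceptable background.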